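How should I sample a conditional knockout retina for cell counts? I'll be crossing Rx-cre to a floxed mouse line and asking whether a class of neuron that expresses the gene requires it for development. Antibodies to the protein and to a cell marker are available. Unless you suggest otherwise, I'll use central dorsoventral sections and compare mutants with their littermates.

Find out where the protein is gone before committing to a plane. In Nfia mutants, this driver gives complete loss over large portions of nasal retina, outside your proposed sections. Other regions retain scattered expressing cells, and the AII amacrine cells left there still make NFIA. Whether this one colony's pattern carries over to other colonies or genes isn't established.

Mark the nasal side of every eye, and stain wholemounts with both antibodies at an age when your neurons normally express the protein. Count double-positive cells per unit area nasally, dorsally and ventrally, normalizing each to that region in littermates.

If deletion is even, keep your sections. If dorsal and ventral values are higher, start by trying separate nasal counts in wholemounts or nasotemporal sections, with controls matched for position and fields chosen by protein loss. This may or may not improve on pooling, which still reveals a large loss.

Above all, stain the neurons that remain, and exclude any that contain the protein from claims about development without the gene.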